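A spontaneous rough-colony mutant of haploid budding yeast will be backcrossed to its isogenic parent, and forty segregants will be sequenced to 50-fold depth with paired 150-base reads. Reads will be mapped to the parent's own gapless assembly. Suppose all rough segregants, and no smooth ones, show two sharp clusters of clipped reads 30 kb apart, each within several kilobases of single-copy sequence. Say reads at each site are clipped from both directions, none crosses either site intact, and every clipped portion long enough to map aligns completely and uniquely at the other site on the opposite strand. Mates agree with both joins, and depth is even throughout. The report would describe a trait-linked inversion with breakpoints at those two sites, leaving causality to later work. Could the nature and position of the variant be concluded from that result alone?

Short reads can mislead about rearrangements when the breakpoints lie in repeats, as they often do in yeast, where Ty elements are far longer than a read pair can span. Here both sites sit within kilobases of single-copy sequence, and the clipped portions align uniquely, so ambiguous placement is not a credible explanation. Mapping to the parent's own gapless assembly removes strain differences as a source of false joins. An assembly error would appear in the smooth segregants too, and random library chimeras would not recur at the same positions in every rough one.

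Opposite-strand joins do not always mean a simple inversion, since an inverted duplication also produces them. A duplication, however, would raise the depth over the copied sequence and would ordinarily leave an intact version of at least one site. In a haploid sequenced to 50-fold depth, both signs would be conspicuous, and neither is present. Insertion of a mobile element would also cause clipping from both directions, but the clipped portions would then match the element. These align completely at the partner site, leaving no sequence unexplained.

Does it matter that no read spans the whole 30 kb? Reversing a segment leaves its internal neighbours unchanged and creates just two new junctions. Both are read directly here, both are supported by mates, and both original junctions are gone. Even depth shows no appreciable gain or loss between them, and a more elaborate rearrangement would need additional junctions, for which there is no evidence. Long reads or junction PCR would therefore repeat what many independent reads already show.

Perfect cosegregation among forty progeny is far beyond plausible chance. It cannot distinguish the inversion from a nearby mutation inherited with it, particularly as inversions reduce the recovery of recombinants, but the report makes no causal claim. The conclusion can be accepted with high confidence and without further experiments: this is a trait-linked inversion of about 30 kb, with breakpoints at the two stated sites.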